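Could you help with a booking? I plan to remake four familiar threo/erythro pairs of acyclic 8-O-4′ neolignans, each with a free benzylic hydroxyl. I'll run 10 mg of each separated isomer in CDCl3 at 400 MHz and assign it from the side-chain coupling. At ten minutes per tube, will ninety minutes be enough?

Sensitivity is what people usually ask about, but 10 mg is ample for a quick proton spectrum. Your timetable also rests on an empirical rule, and those can promise distinctions that vanish outside the class used to draw them up. That happens with the similar-looking 8-O-4′ stilbene dimers in DMSO-d6, where threo and erythro give about 6.4 and 6.3 Hz. They need extra time for carbon shifts and a check in acetone.

For that trouble to arise, though, the rule has to leave home. Yours are ordinary neolignans in chloroform, the compounds and solvent on which it was built.

Book the ninety minutes, which covers eight tubes with ten minutes spare. Measure the coupling between the two oxygen-bearing methines, and assign 7–9 Hz as threo and 3–4 Hz as erythro.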